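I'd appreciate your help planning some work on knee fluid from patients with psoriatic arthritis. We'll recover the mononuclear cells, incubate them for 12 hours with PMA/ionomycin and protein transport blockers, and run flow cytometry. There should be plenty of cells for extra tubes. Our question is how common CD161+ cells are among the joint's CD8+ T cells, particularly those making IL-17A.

Spend those extra tubes on CD161 timing. In blood, this stimulation cuts the surface-positive fraction, so you could undercount. Staining after permeabilization raises the count, but support is slim and may not extend to joint fluid. Test it against staining before fixation, using one patient's cells with and without stimulation. Keep the surface method if stimulation leaves its frequency intact. Should it fall, use the permeabilized version if signal returns, the shortfall lessens and known negatives stay clean, reporting surface and intracellular CD161 together. If neither passes, count CD161+ cells before culture.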